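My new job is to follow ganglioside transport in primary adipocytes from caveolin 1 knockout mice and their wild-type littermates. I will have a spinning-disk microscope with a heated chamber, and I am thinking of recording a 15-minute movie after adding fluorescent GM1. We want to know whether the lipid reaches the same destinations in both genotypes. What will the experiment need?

I should load for 3 hours with 5 µM albumin-complexed BODIPY-GM1 at 37 °C, wash, and chase for 1 hour, keeping the movie as my control. Certain immortalized mouse fibroblasts without caveolin 1 appear normal at 15 minutes and only later amass the lipid in late endosomes or lysosomes. That finding varies among labs, and adipocytes may behave differently, so I need my own trial run. I will score LysoTracker overlap blind at both times, and commit more mice to this schedule only if the knockouts show a late excess despite similar early labeling.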